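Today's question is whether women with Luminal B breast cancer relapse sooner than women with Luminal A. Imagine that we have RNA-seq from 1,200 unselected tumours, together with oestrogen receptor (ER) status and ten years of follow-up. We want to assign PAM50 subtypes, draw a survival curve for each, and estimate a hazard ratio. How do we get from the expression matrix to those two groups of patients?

Most of you would pick a random ER-matched subset, subtract its gene medians, classify, and hurry on to the survival model. But your neighbour, running the same code with another seed, would be analysing different groups of women. In RNA-seq data, about 5% of calls differ between draws, even with hundreds of tumours in the reference. Some tumours correlate almost equally with two centroids, and a small shift in the reference changes the winner. Whenever the contenders are Luminal A and Luminal B, a patient moves from one of your curves to the other.

So we classify twice. Begin with the uniformly normalised log2 matrix, and keep an untouched copy. Draw a subset that is 60% ER-positive and 40% ER-negative. You need at least 50 to 100 tumours, so let us take 200. Subtract their gene medians from all 1,200 profiles, and give each tumour the subtype whose centroid has the highest Spearman correlation with it. Those labels are only provisional.

Now comes the part that earns you the stability. Go back to the untouched copy and, for each gene, calculate a mean within each provisional subtype, using the entire cohort. Average those means, giving every subtype one equal vote however many patients it holds. Leave Normal-like out if it is scarce. This is the average of within-class averages, or AWCA. Subtract it from the untouched values and run the correlations again.

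Disagreement between you and your neighbour now falls to about 1–2%. That does not establish that the labels are biologically correct, but it does make the membership of your groups far more repeatable.

Flag the tumours whose top two correlations are nearly equal, and store the reference for future patients whose samples are processed identically. Then draw your curves and estimate the hazard ratio from the second set of labels.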